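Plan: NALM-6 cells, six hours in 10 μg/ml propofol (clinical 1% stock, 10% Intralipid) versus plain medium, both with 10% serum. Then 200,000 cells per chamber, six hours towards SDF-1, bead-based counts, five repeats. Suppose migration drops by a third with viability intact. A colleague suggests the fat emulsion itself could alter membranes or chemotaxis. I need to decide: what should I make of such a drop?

Let's write down what the treated cells receive that the controls don't. The stock contains 10 mg/ml propofol, so reaching 10 μg/ml, about 56 μM, means a thousandfold dilution. That leaves 0.01% soybean oil, or 100 μg/ml, with roughly 12 μg/ml egg phospholipid and 0.25 mM glycerol. Plain medium doesn't cancel these, so your colleague has identified a real difference.

Now we size it up. Fat emulsions can alter membranes and leukocyte behaviour, but that is mainly a concern at concentrations around milligrams per millilitre. Our 10% serum already supplies, roughly, a few hundred micrograms per millilitre of total lipid to both arms. Emulsion droplets aren't identical to lipoproteins, but we are making a modest addition of mostly inert triglyceride to cells already bathed in lipid. The glycerol adds about a thousandth to the osmolarity. For the vehicle to explain the result, this small addition would have to remove a third of migration within hours. That seems unlikely beside tens of micromolar of a membrane-active drug.

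Could the emulsion distort the count instead? Its droplets are a few tenths of a micrometre across, far smaller than cells or counting beads, so ordinary gating excludes them. With viability intact and 200,000 cells loaded in each arm, we also have little reason to blame fewer live cells. Even a modest slowing of division over the six-hour assay would fall well short of a third.

So we should read the drop as a real reduction in migration towards SDF-1, most likely caused by propofol. Strictly, we have tested the clinical formulation, and an arm with 10% Intralipid diluted 1:1,000 would confirm the attribution. We would expect it to look much like plain medium, so go ahead with the plan. The conclusion applies to this concentration in 10% serum, and covers either reduced general motility or impaired sensing of SDF-1.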